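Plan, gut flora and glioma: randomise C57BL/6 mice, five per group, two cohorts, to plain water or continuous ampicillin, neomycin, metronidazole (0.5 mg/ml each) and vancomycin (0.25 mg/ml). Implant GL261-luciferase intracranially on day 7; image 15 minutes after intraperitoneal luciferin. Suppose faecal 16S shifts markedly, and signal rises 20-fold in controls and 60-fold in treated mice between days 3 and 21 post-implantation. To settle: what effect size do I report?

Each mouse is measured against its own day 3 signal, which largely removes differences in the number of cells implanted. The comparison is therefore a ratio of fold increases, and 60 divided by 20 is 3.

Could antibiotics change the light without changing the tumour? This cocktail enlarges the caecum and can reduce drinking, either of which might alter luciferin delivery. However, baseline imaging falls ten days into treatment, when those changes should be largely established, and any steady effect cancels within each mouse. Delivery would have to drift about threefold between groups after that to explain the result, which is unlikely.

Assuming roughly exponential growth over the 18 days, the rates are about 0.17 per day in controls and 0.23 in treated mice. The threefold difference is thus cumulative, and the growth rate itself is roughly 37% higher.

I will analyse log fold changes, accounting for cohort and shared cages, and back-transform the estimate and its confidence interval. The effect belongs to the antibiotic regimen, since that is what was randomised. The 16S shift confirms that the flora changed and makes it a plausible mediator.

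I will report a threefold greater rise in tumour bioluminescence with antibiotics between days 3 and 21 (60-fold versus 20-fold), with its 95% confidence interval, corresponding to signal doubling times of roughly 3.0 versus 4.2 days.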